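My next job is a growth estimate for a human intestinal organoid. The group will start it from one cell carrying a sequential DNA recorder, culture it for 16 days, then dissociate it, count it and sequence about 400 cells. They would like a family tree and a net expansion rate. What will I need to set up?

Above all, I must infer the branching order and the dates together. I'll use SciPhy in BEAST 2, with the origin at day zero of a 16-day history, separate editing rates per tape and unequal insertion probabilities.

I could save time by having SciPhy re-date a fixed UPGMA tree, but with DNA Typewriter in HEK293T that more than doubles constant-rate growth. I'll also estimate the sampling fraction, since pinning it to the counted value costs about a sixth of the rate in those cells. Whether organoids behave likewise is unproven, so these are my starting choices and the cell count is my test.

If I can't get the computing time, I'll make an order-aware UPGMA tree, multiply its branches by 16 over its root height, and fit a birth-death-sampling model without moving the nodes. I won't quote dates from that tree.

With r as birth minus death, exp(16r) should approach the dissociated count, and ln(2)/r should be a believable organoid doubling time. I'll ask for the count now and book the joint run.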